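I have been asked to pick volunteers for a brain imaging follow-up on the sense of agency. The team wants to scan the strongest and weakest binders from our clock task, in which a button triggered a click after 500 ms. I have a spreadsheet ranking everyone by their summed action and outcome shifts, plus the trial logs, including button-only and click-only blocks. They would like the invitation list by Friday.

The list depends on what puts someone at the top. A person who reports the wrong event with probability p gains about p × 500 ms on each shift. At 5%, that adds 50 ms to the summed score, so we could end up scanning people for losing track of the question. I need to model the logs before choosing anyone.

First I will time all reports from the button. I won't trim, as that could erase occasional true binding while leaving some mistakes.

Each person's baseline biases (bA, bO) and variances (vA, vO) fix my null model: A ~ Normal(bA, vA) and O ~ Normal(500 + bO, vO). With those densities, the mistake model is (1 − p)fA + p·fO for button reports, and the reverse, with the same p, for clicks.

For causal inference I will approximate likelihoods from about 100,000 simulated pairs. Each has D = O − A − μ and V = vA + vO + s². With L the Normal(0, V) density at D and c a free prior, q = cL/[cL + (1 − c)/T]. I will use s = 10 ms, T = 250 ms and, having one delay, μ = 0. Integration gives A + D·vA/V and O − D·vO/V. The matching variant uses these with probability q and otherwise the raw signals, while the averaging variant blends them with weights q and 1 − q.

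Then I will maximize likelihoods per person and compare AIC, counting gaps under about 2.5 as ties. Since I am classifying individuals, I must check model and parameter recovery at our delay and trial count.

Before fitting, I will agree with the team to set aside people favoring mistakes, although they may also bind. On Friday I will send p estimates, counts of best fits, and group results and rankings with and without those people, with ties marked.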